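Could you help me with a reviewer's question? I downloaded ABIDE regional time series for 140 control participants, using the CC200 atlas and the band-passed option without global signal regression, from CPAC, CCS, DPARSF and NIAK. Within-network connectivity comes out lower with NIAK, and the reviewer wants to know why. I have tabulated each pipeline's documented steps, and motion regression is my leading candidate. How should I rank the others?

Hold off on ranking, because your table only shows what was supposed to run. ABIDE's "filtered" NIAK series equal its unfiltered ones, whereas the other three really are band-passed. Your comparison therefore mixes pipeline with filtering.

1. Confirm this in your copy. Download the unfiltered variants for the same participants and atlas, and compute max|filtered − unfiltered| per participant and pipeline. Zero means the option did nothing.

2. Plot power spectra using each site's repetition time. Band-passed series should show strong attenuation above 0.1 Hz. Low-frequency loss alone could be drift removal.

3. Match the processing by using unfiltered series throughout.

4. Convert correlations with z = arctanh(r), and calculate each participant's pipeline gap per network, before and after matching. The change estimates the mismatch's contribution.

Expect filtering to explain a few hundredths in z, although the evidence for that size is limited. A large gap will probably survive. Give the reviewer the verified mismatch and its measured contribution first, and describe motion regression as untested until you have varied it alone.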